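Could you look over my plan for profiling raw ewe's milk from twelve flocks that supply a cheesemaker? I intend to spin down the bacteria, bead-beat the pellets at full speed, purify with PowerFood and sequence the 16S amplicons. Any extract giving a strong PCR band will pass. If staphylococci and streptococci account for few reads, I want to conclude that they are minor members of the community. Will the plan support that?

Most people would start as you have, with hard beating and a look at the band, but that won't support your conclusion. In raw cow's milk depleted of fat, casein and host DNA, beating alone gives smaller shares of those two genera, and lower Shannon diversity, than enzymes, heat and shorter beating combined. PowerFood amplicon yields stay similar. Findings vary among labs, and for undepleted ewe's milk pellets this is a risk to check, as follows.

1. Split several representative samples. Obtain a whole-cell mock community with known proportions of staphylococci, streptococci, Gram-negatives and Corynebacterium.
2. To about 100 µL of each suspension, add 450 µL Solution MBL, 100 U mutanolysin and 1 µL lysozyme. The lysozyme is specified as 25 µg/mL, which could be stock or final, so note which you use.
3. Shake at 350 rpm for 30 minutes at 37 °C.
4. Add 10 µL proteinase K at 12.5 mg/mL, and shake for another 30 minutes at 55 °C.
5. Hold at 70 °C for 10 minutes, beat four times for 30 seconds at 6.5 m/s, and complete the column purification.
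6. Do this in triplicate, alongside triplicates lacking the enzymes but sharing the same incubations, heat, beating and PCR. This is your most important comparison. If genus shares or diversity move by more than the replicates vary, enzymes matter in your material. If the mock moves towards its known makeup, they improve accuracy.
7. On digested mock, also try a gentle setting, such as 10 seconds at 4 m/s. More force isn't always more accurate, though gentle beating can under-recover Corynebacterium.

Process all twelve flocks at the setting that matches the mock best, keeping the enzymes unless they contribute little or make the match worse. If both genera are still scarce, report them as minor members.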